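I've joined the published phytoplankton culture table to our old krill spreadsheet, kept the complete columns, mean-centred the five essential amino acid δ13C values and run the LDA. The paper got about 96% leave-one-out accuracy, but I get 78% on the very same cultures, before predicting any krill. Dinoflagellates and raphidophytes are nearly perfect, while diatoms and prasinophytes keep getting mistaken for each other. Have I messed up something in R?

Your R is probably fine. My bet is that keeping only complete columns removed isoleucine. It can carry much of the contrast between diatoms and prasinophytes, so losing it can merge that pair while the other groups stay distinct, whereas losing lysine tends to matter less. Anything absent from the krill sheet, or with even one NA, would have disappeared from the cultures too.

The key amino acid can vary among culture sets, so compare your five with the paper's list, then run the untouched culture table with their full set, followed by your five, recentring each time. If accuracy falls from about 96% to 78%, with the extra errors in that pair, you have your explanation. If several are missing, add them back individually, starting with Ile.

If the lists already match, or the full set also scores poorly, check that you centred within each sample using x - rowMeans(x), since scale() centres columns. Then check that the join hasn't lost or duplicated cultures, and that your priors match theirs, because MASS::lda defaults to group proportions. Use CV = TRUE on the culture rows only. A collinearity warning is expected with centred values, and dropping one column after centring fixes it without losing information.

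To recover Ile or any other lost amino acid, look for mismatched column names, exclude the few krill with gaps, or reintegrate the old chromatograms if the standards included it. If it was never measured, pool diatoms and prasinophytes, refit, and report the cross-validated accuracy of that three-group model. You can still use it on the krill, with coarser resolution. If your question needs diatoms separated from prasinophytes, remeasure stored krill with Ile included, or skip source assignment and compare individual centred amino acids between krill groups.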